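When does a measurement deserve its name? Respiratory complex I is assayed by its consumption of NADH, but preparations from the yeast Yarrowia can carry a second enzyme that also consumes it. An enzyme-free blank misses this, so a dead mutant looks active.

Likewise, the solid that calcium precipitates from a mild seaweed extract gets weighed as alginate, although it includes other material and may hold little alginate. Both totals mislead most when the named ingredient is scarce.

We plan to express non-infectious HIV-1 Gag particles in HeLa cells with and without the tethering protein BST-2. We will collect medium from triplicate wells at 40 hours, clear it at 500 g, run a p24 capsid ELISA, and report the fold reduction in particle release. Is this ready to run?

Not quite, because one signal is credited to one source, and any other source will prop up the smallest reading.

| Total | Credited to | Also counts |
|---|---|---|
| NADH consumed | Complex I | Second enzyme |
| Pellet weight | Alginate | Other solids |
| Medium p24 | Particles | Free capsid protein |

Tethering probably spares free antigen, so the BST-2 wells may read too high and restriction look too weak. Most of their p24 may be non-pelletable, and a 5–8-fold difference in medium can mean roughly 20–40-fold in particles. Treat the medium ratio as a probable lower bound.

Laboratories disagree on this, so check it. Save some cleared medium and spin equal volumes at 23,000 g for three hours. Assay input, pellet and supernatant, confirm that the two fractions add up to the input, and report the pellet ratio, allowing for cellular Gag expression.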